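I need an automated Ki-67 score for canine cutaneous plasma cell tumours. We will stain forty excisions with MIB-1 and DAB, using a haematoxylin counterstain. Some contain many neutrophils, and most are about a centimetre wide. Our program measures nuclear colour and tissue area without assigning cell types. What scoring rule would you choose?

Colour alone will be deciding which cells count, in tissue where you haven't established who takes it up. Unsuspected carriers of a marker lend their numbers to the population being studied. In cold-exposed mouse brown fat, dendritic cells share a macrophage marker and probably supply most of the apparent macrophage division.

Your neutrophils could likewise make inflamed tumours look more proliferative. That is a suspicion, borrowed from canine mast cell tumours, where weak, nonspecific granulocyte staining can inflate both percentages and densities.

Check whether your neutrophils are brown. If they are faintly so, grade nuclei by intensity and report strong ones per mm². Try a limit of 70 on a scale from 0 (darkest) to 255, adjusting it to reject neutrophils and keep clearly labelled tumour nuclei. Dark staining doesn't prove tumour identity, so check the overlays against manual counts.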